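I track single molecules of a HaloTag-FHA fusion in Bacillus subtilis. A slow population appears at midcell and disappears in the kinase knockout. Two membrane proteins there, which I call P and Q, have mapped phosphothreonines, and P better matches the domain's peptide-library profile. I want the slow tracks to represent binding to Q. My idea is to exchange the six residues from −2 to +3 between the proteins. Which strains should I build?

Build strains that explain the present binding first. Your exchange could leave P still capturing the sensor and Q capturing none, and you would assign the slow tracks to the wrong protein. P may provide a contact beyond those six residues, or it may dominate the accessible phosphothreonine through abundance, exposure or slow dephosphorylation.

1. Change each mapped threonine to alanine separately, and measure the slow midcell fraction. This tests whether P really is the target. Losing its site need not reveal binding to Q. Check cell shape in your imaging medium.

2. Track several FHA domains with different peptide preferences. If all depend on the same site, availability becomes a serious suspect.

3. Make your exchange as a diagnostic, and verify that both chimeras are phosphorylated. Repeat the alanine test to learn which one holds the sensor.

4. Model the domain with full-length phosphorylated P and Q, for example in AlphaFold3. Overall confidence may be similar, so compare interfaces and predicted aligned errors. Look for contacts unique to the true target, including any outside the domain's usual binding loops. This step and the next deserve the most effort.

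5. Disrupt that contact in the substrate, in the sensor, and in both, starting with about two residues per side. A non-recruiting FHA homolog can suggest loop replacements. A smaller slow fraction with each change, and a further drop together, supports the contact. Confirm unchanged phosphorylation and sensor abundance. Image fully labeled cells too, because aggregates deplete free sensor and produce immobile tracks of their own.

6. In a background lacking the original phosphosite, screen other domains or give Q the secondary surface along with the motif. Accept new binding only if it requires the kinase and Q's threonine. Retest with the original site restored if your experiment needs it.

Both retargeting routes are unproven. The second-contact idea rests on limited modeling and localization evidence, and availability remains a hypothesis, so let these controls decide what your tracks represent.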